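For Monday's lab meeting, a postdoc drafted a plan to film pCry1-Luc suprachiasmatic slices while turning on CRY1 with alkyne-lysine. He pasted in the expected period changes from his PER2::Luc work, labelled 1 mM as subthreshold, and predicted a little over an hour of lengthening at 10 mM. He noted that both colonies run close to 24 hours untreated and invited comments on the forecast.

Both predictions are probably too low. His earlier mice make PER2 as a luciferase fusion, and PER2 binds CRY1. The mice he will film make ordinary PER2, and their slices appear more sensitive to extra CRY1. Two clocks can keep the same time at rest yet respond differently when pushed.

He should add 0.7–1 h to each forecast. The 10 mM prediction then becomes roughly two hours, and the subthreshold label comes off 1 mM, where he should now expect clear slowing. To detect it, he can plan around a deliberately modest 0.6 h. With an assumed SD of 0.5 h, the rule n ≈ 19 × (SD/effect)² + 1 gives 15 slices per group for two vehicle comparisons at 80% power. The top dose deserves about four spares, since its rhythms may fade beyond measurement.

Doubling is toward the upper end of what to expect. Support is sparse and the fusion's role unproven, so he should begin by filming a few slices from each colony, transduced from the same stock.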